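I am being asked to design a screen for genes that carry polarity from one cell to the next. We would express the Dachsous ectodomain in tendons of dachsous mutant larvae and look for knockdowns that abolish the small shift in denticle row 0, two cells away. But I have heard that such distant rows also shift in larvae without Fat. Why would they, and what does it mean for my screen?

A rushed screen could label hits as relay genes without any relay being involved. The shift is probably a nonspecific effect, independent of binding, though stock background, sampling noise or misassigned rows could also produce it and conceal weak relay. My best bet is a one-cell range.

I will first score both mutants blind, each with driver alone and with the transgene, and compare their changes from baseline. I will hold the screen until row 0 shifts clearly more than in the fat control, in the direction row 1 turns.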